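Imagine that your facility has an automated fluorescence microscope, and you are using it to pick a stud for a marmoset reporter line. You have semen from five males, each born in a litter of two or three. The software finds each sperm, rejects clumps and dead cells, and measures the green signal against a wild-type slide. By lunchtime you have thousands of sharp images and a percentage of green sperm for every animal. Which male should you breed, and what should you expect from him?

Most people would take the highest percentage, but that treats light as proof of a gene. Your microscope, just like a flow cytometer, counts objects above a threshold. Brighten the whole population slightly and the count climbs with no change in DNA.

In carriers, connected spermatids share protein, so sperm without the gene glow too. More surprisingly, a male who never inherited it can have something like a third of his sperm called positive. He received blood stem cells from a transgenic littermate, and perhaps their descendants leave protein on his sperm. That explanation is unproven, and the evidence is too thin to tell you how often this happens or where to draw a safe line. You have to check his DNA.

So begin by regarding anyone with a carrier or untested littermate as unknown. Blood and fresh skin will not resolve it, since both hold the sibling's cells. Instead, grow skin fibroblasts, freeze them, thaw them and give them at least five further days in culture. Then amplify the transgene, with a host gene to show that the reaction works. How do you know the blood cells have gone? Treat cultures from females with male littermates identically, and look for the absence of SRY, a Y-chromosome gene.

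Next, run PCR on sperm, including known positives and negatives. Your stud must be positive in sperm and fibroblasts alike. If both are negative, expect nothing from him, whatever the pictures show. If results are weak or disagree, purify the sperm away from immune cells and repeat.

Now you may calculate. With n inherited, unlinked, hemizygous insertions, 1 − 0.5^n of his young should receive at least one. For a mosaic founder, you must breed him to find out. Check your forecast by genotyping the young through the same fibroblast treatment. Finally, measure expression in your tissue of interest, because a carrier may have silenced the reporter.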